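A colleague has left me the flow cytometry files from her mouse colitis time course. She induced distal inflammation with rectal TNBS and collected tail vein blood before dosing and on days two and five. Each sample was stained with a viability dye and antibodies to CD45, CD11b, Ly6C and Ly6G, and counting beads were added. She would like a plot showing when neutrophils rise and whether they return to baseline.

Ly6G in a colitis project makes me check what went into the tube. The marker becomes ambiguous when a sample includes mouse colonic epithelium, because distal colonocytes make Ly6G RNA and protein even in healthy animals, while proximal ones make little or none. Identifying neutrophils in that tissue takes a separate marker and exclusion of epithelial cells.

Her samples came from the tail vein, so that source of signal is absent. I can use the standard gate, and there is no reason to request more staining.

I will check compensation, select live CD45-positive singlets and take the CD11b-positive, Ly6G-high population as neutrophils. They should show intermediate Ly6C and fairly high side scatter. To get neutrophils per microlitre, I will divide neutrophil events by bead events, multiply by the number of beads added and divide by the microlitres of blood stained.

I will plot each mouse across the three time points, compare later values with its own starting count and label the axis as circulating neutrophils.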